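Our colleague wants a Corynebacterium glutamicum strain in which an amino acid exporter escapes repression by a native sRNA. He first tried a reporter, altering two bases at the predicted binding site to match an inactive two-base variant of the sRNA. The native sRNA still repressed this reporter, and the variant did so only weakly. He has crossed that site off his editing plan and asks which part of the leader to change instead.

A single stretch of sRNA can pair with two sites in one mRNA, so repression may survive the loss of a real site. He may be discarding an edit he needs.

Before editing the chromosome, he should scan the leader and early codons for further complements to the 10–15 bases around the sRNA change, including weak and wobble matches. He should then compensate candidates separately and jointly, comparing both sRNAs with empty vector on each reporter. If only the joint version escapes the native sRNA and responds well to the variant, his strain needs both sites changed.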